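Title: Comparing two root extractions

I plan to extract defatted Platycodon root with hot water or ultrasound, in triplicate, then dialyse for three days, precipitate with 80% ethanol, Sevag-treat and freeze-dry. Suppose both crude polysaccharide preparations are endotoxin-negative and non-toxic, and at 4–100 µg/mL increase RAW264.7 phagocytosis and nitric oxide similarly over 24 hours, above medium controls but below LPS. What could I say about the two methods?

Some root protein may survive Sevag treatment, especially if bound to polysaccharide. That would matter if you were assigning the activity to a pure polysaccharide, but you are comparing crude preparations given the same clean-up, and residual protein is simply part of what each method delivers. It doesn't change the comparison. The endotoxin and toxicity results also support a real macrophage response.

You can say that hot-water and ultrasound extraction both yield crude Platycodon polysaccharides that stimulate RAW264.7 phagocytosis and nitric oxide production at 4–100 µg/mL, less strongly than LPS. Neither method showed an advantage in activity per unit mass, so you could reasonably choose between them on yield, time and cost.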